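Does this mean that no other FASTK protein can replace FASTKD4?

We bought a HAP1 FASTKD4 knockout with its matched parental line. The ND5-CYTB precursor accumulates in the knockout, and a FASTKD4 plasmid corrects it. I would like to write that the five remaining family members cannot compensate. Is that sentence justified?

Best answer: Only if all five are there. Parental HAP1 sometimes lacks FASTKD2, though reports conflict, so test yours. Your knockout could be missing two members, which rescue would not reveal.

Assay the whole family in the parent by RT-PCR and immunoblot, including mitochondrial fractions and an expressing control such as 143B for FASTKD2. Repeat the blots on knockout and rescued cells, because relatives can fall or rise after editing. If one was absent from the start, report that and limit your sentence to those expressed, or restore it in both lines and compare again.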